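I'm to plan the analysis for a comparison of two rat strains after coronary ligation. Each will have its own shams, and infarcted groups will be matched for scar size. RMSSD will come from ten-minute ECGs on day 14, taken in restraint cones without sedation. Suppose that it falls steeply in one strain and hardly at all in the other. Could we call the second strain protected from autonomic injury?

Reviewers will first ask whether its infarcts were smaller, which the scar matching answers. What bothers me is comparing the sizes of two falls without knowing their starting heights. Something already resting near its lower limit changes little under any insult, and that is easily mistaken for resilience.

If the cone nearly abolishes variability in the second strain, its shams will look as impaired as its infarcted rats. We'd credit it with protection, and perhaps go hunting for genes that merely govern its response to handling.

Mice give me grounds for suspicion. Under restraint, C57BL/6 can show next to no fall after infarction, probably because sympathetic activity already keeps variability low. C57BL/6 × 129 F1 hybrids start three to four times higher and fall 60–80%, yet both finish at similar values. Other labs' findings are inconsistent, and I can't assume that rats follow suit.

So I'll examine absolute values. Staying high after infarction would support protection, while being low throughout would leave the question open. Before anyone operates, I'll record both strains in the cones after our intended acclimatisation, then under atropine and propranolol at rat doses. A large baseline gap that vanishes with blockade would warn me that the lower strain may be unsuitable. In that case I'll seek a comparator with ample variability in the cone, and establish its survival before ordering, since the equivalent switch to hybrid mice means budgeting to lose half.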